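When does one plus one look like one? On a gel used to count bacterial plasmids, it can happen when a DNA circle is cut open and travels as far as a similarly sized linear plasmid. Probes for their sequences tell them apart. Distance travelled, like any lone measurement, can be shared by different things.

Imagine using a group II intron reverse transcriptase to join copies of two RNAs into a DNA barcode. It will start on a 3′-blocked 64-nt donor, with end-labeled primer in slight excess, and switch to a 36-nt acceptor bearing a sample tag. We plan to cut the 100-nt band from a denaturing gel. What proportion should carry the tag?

Possibly well short of all. Cutting by size collects every molecule of that size, with the tagged DNA standing in for the known plasmid and untagged DNA for its unseen companion.

This enzyme can hop into the middle or onto the end of another donor, despite the block. Spare primer can also apparently begin directly at template ends. A convincing band may therefore overstate the tagged yield, though no general figure exists for how much.

Sequence about 100 independent molecules from the slice. Amplify them without using the tag, or untagged molecules will vanish from the count. Then credit as barcode only the share in which a complete donor copy runs on into acceptor.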